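What does a reassuring signal actually certify? In gene repair, a fluorescent reporter with its own promoter can light up many cells that make almost none of the corrective protein, possibly because that promoter suppresses the gene's own. The glow certifies only that the DNA arrived.

Pig airway cells expanded at length in ambient oxygen keep their normal appearance and markers, yet, for unknown reasons, almost always fall apart when made to differentiate. Both checks ask less than the real task does.

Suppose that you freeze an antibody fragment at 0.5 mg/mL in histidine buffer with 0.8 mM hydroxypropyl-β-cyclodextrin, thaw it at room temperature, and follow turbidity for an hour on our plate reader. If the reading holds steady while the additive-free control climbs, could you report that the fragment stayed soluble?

Steadiness is also an easier test than the one you care about, so failures can pass it. Like the glow or the healthy appearance, level turbidity could overstate success: protein that clumped during freezing may merely have stopped forming larger clumps. Whether your fragment does this is unknown. Submillimolar cyclodextrin helps some proteins, but can flatten an enzyme's scattering trace while nearly all of it precipitates.

A flat trace therefore cannot establish rescue. Freeze a series from well below 1 mM to about 100 mM, bring it to our ultracentrifuge, and compare the absorbance left in solution with that of never-frozen fragment. Choose the dose at which nothing is lost.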